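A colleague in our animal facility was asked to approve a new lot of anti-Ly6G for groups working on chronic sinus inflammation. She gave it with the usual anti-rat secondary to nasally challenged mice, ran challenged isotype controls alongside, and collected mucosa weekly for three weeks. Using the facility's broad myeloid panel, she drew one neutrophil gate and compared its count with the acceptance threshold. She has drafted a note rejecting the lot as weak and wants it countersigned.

The rejection is premature. Her gate combines Siglec-F+ and Siglec-F− neutrophils, and prolonged treatment can hold down the former while reducing the latter erratically. Even sound antibody could therefore fail her test. If the two were equally abundant, eliminating one and sparing the other would register as just 50% depletion.

She should identify live, single, extravascular CD11b+ cells that stain for Ly6G intracellularly, since treatment masks the surface epitope. She should then divide them by Siglec-F against a fluorescence-minus-one control, repeating the experiment if the necessary stains are missing. For each subset and week, she needs absolute counts and 100 × (1 − treated mean / same-week control mean), with a confidence interval. The acceptance threshold applies to each subset individually.

Her note should tell users which population this lot removes and for how long, because that determines what their experiments can test. The uneven response rests on thin evidence and is not seen everywhere, so running the previous lot alongside would help distinguish a lot defect from a feature of this model.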